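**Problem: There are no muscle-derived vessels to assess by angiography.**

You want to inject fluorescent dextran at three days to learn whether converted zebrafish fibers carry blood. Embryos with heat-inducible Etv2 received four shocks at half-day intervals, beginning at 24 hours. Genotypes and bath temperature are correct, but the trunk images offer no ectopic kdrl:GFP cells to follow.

The likely cause is repeated induction. Etv2 ordinarily switches off after specification, and reapplying it can destroy the response that a lone pulse gives. Take fresh embryos and heat them just once, at 24 hours, to 38.5°C for 30 minutes. Expect many green fibers, though few will become perfused. Evidence for this remedy is qualitative, so confirm it against two and four shocks, with heated siblings lacking the Etv2 transgene. For cultured human cells, also try several continuous days of ETV2, with and without withdrawal, because they can convert while it remains on.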